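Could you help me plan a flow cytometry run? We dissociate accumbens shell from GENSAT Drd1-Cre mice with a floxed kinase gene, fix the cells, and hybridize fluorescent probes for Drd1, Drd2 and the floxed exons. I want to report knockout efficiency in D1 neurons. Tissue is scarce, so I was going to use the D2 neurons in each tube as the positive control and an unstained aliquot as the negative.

Spend your tissue on two additional genotypes, because both proposed controls could mislead you.

First, prepare Cre-negative littermates. Your driver can strip the target mRNA from most shell D2 neurons, so your internal standard may itself be depleted. This is known from one gene in sections, and its cause is unsettled, but any past recombination would persist.

Second, obtain germline nulls if they are viable. Unstained cells reveal autofluorescence but miss probe binding to surviving truncated RNA. In sections, something like a fifth of null cells can pass as positive, and you need your cytometer's own figure. Check the probe boundaries and run RT-PCR across the deletion.

Stain all genotypes together, place the kinase gate using the two references, and apply it unchanged to coded samples. Within each marker gate, subtract the null's percent positive from both the conditional and Cre-negative values, then divide the first difference by the second. That is retention, and efficiency is one minus retention.

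Report both populations, and call the knockout selective only if D2 retention stays near one.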